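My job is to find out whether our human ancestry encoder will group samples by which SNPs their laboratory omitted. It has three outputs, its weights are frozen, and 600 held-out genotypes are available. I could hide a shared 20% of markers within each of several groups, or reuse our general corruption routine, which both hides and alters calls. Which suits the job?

Hiding alone gives me pause, because it labels all the damage and leaves the rest intact. A network learning to pair such copies probably comes to rely on individual fingerprints, and in contrastive SNP training it generalizes much worse than one given flipped alleles.

But acquiring a shortcut takes weight updates, and these weights are frozen. Here masking is simply the usual missingness test, and it imitates exactly what the laboratories do. Altering calls too would muddle the reason for any movement.

I'll form groups of mixed ancestry, hide a different shared 20% in each, and look at whether samples stay with their populations or gather by missing set.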